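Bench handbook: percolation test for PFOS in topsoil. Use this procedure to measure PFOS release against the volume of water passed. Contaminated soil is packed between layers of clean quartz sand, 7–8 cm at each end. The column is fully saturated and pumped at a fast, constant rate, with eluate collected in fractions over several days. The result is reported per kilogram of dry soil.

Each fraction contains PFOS that has left the soil and then crossed the outlet sand. That crossing takes months in a thick, slowly irrigated bed that drains, probably because PFOS gathers where air meets water. This column is saturated and fast, with thin layers. Breakthrough is immediate under these conditions, so the usual sand is reasonable.

1. Pack both sand layers as specified, because they spread the flow and filter out fines.
2. Saturate from the bottom to displace air, and keep the column full so that conditions stay constant.
3. Start the pump and collect from the first outflow, since PFOS arrives straight away.
4. Record each fraction's volume and PFOS concentration, as both are needed to obtain a mass. Include a blank to reveal contamination from the apparatus.
5. Multiply concentration by volume, sum the fractions, and divide by dry soil mass so that columns can be compared.
6. Plot that total against water passed, and report it as the soil's release under the test conditions, with no correction for delay in the sand.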